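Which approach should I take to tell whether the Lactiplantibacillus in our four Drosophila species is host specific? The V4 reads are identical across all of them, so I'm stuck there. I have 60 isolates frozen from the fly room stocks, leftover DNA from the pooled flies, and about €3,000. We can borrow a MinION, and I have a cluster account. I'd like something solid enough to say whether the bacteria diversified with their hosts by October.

Whole genome sequencing of isolates is the right method, but I would spend most of the money on bacteria from wild flies. Drosophila pick up Lactiplantibacillus from food, and stocks sharing a fly room readily share strains. Your 60 isolates may therefore reflect laboratory history, and even clustering by host would not establish codiversification.

1. Sequence about 12 existing isolates now, three per host. Genomes only a handful of SNPs apart across hosts would indicate recent exchange. Identical V4 reads tell you little, since that region cannot even separate L. plantarum from its closest relatives.
2. Collect wild flies as early as the season allows, or ask colleagues for fresh catches. Aim for three sites per species, ideally where species coexist, to separate host from geography. Plate surface sterilised, individually homogenised flies on MRS at 30 °C for two to three days. Collect generously, as many will lack the genus, and keep one confirmed isolate per fly.
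3. Sequence about 48 wild isolates on the MinION at 40 to 50 times coverage, roughly 24 to 30 per flow cell. Two flow cells, barcoding and extractions will take most of your budget, so get a commercial quote first, particularly for the pilot.
4. Assemble with Flye, polish with Medaka and build a core genome tree with Panaroo and IQ-TREE, checking for recombination. Include public genomes from flies, plants and foods.
5. Test clustering by host with permutations within sites. Codiversification predicts host specific clades that recur across sites, match the fly tree and are plausibly old enough.

I expect fly isolates to be scattered among food and plant strains, as L. plantarum is a known generalist. That would be solid evidence against codiversification. A match would be only suggestive, because four hosts allow just 15 rooted trees.

If wild sampling is impossible by October, sequence the frozen isolates alongside public genomes and frame the result as strain sharing among laboratory stocks.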